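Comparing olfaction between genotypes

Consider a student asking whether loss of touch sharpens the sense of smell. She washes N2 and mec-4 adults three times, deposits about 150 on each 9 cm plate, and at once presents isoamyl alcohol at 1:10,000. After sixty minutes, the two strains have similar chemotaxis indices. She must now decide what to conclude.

Concluding that the strains smell equally well could overlook a real enhancement. Washing leaves mec-4 animals in clumps for about a quarter of this assay, during which N2 has the fresh gradient to itself. Neither omitting animals at the starting point nor prolonging the run makes their exposure equal.

The remedy is to separate plating from odor presentation. Both strains first spend 15 minutes on unseeded plates free of odorant and azide. When the clumps have visibly broken up, 1 µL of odorant and 1 µL of solvent are applied at opposite sides. Each spot receives 1 µL of 1 M sodium azide 5 minutes afterward, since azide present during dispersal could immobilize chance visitors.

Plates then stand at 18–22°C for a uniform interval longer than 2 hours. With O and C denoting paralyzed worms in equal fields at the odor and control spots, the index is (O − C) / (O + C). The fraction trapped is reported alongside it.

The cost of omitting the wait has not been measured, but running both schedules together would reveal it.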